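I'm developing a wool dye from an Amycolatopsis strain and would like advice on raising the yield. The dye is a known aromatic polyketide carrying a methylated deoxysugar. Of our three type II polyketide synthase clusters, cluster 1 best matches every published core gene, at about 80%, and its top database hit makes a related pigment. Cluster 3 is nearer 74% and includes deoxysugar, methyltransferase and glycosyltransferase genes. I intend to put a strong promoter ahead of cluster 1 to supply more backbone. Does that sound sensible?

Test cluster 3 first, as the source of the whole dye. Moderate core similarity mainly indicates kinship, so a producer can rank lower throughout and miss the hit to a related pigment.

Verify its sugar genes by tblastn with characterized enzymes, and confirm an intact ketosynthase, chain length factor and acyl carrier protein. If all are present, nothing yet calls for cluster 1.

Experience with this approach is sparse and mixed. Before changing promoters, delete cluster 3's ketosynthase and check that the dye disappears and returns upon complementation.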